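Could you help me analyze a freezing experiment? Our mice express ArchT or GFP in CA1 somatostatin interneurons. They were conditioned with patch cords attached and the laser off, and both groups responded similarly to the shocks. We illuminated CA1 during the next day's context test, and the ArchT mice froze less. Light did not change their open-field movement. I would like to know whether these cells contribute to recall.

Go ahead with the usual comparison. A memory can become dependent on silencing when that silencing accompanies learning, which calls for repeating it in novel and training contexts. Findings on that vary between labs, so check it if you ever illuminate during shocks. Your mice learned with the laser off, so silencing could not have become part of the memory.

Calculate percent freezing per mouse, compare ArchT with GFP, and report the difference with its confidence interval. With silencing and placement verified, your result supports a contribution to recall.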